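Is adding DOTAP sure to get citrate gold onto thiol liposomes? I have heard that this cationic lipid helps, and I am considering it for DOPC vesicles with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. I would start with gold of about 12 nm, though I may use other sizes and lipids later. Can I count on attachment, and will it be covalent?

Yes, it works for your starting system. Without DOTAP, that membrane is negative and repels the gold, thiols notwithstanding. Once it is positive, the gold attaches.

Use DOPC, DOTAP, DPSH and fluorescent lipid at 63:25:10:2 by mass, extruded through 100 nm pores in 10 mM Tris. Add 100 µL at 3 mg/mL to 220 µL of colloid containing about 1 mM gold atoms. Stir at room temperature for 2 h at 350 rpm. Expect the Z-average diameter in light scattering to rise by roughly 15–45 nm, with polydispersity around 0.2 or lower, no free-gold peak and a red-shifted plasmon band. The product remains positive.

Other sizes and lipids need checking individually. Try a small unmodified batch, and if gold stays free, try 25% DOTAP without changing the lipid-to-gold ratio.

As for covalency, gold–sulfur bonding is probable, but electrostatic attraction to DOTAP could also hold the particles. Go ahead with the DOTAP recipe, and make a thiol-free batch alongside it to see whether the sulfur is needed.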